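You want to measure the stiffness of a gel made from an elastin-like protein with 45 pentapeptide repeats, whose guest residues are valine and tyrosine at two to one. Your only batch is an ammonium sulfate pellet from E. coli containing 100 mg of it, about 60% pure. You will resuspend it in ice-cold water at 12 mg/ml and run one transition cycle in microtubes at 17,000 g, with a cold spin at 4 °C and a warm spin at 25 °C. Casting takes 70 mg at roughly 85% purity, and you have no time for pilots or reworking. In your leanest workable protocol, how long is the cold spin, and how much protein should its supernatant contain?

We need 70 mg at 85% purity, which is about 60 mg of the elastin-like protein itself, so we can lose only 40 mg across both spins. At 12 mg/ml we have a little over 8 ml to divide among microtubes. Normally we would spin cold for ten or fifteen minutes and expect nearly everything to stay in solution.

That assumes 4 °C is comfortably below the transition, though. One guest residue in three is tyrosine, which lowers the transition temperature sharply. The modest chain length helps, but high concentration and ammonium sulfate carried over in the pellet work against us. We could be within a few degrees of the transition, with some product still in small aggregates even on ice. A long spin would send those out with the debris.

Would a brief spin clean it enough? At 17,000 g, micron-sized debris crosses a microtube in about a minute, whereas particles a third that size need nearly ten times as long. Most of the useful clearing therefore happens early, and further spinning increasingly puts product at risk. Soluble contaminants would not pellet anyway, and we leave them behind at the warm step. We cannot skip the cold spin, because the debris would then join our final pellet.

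The warm spin worries us less, since the same hydrophobicity should put 25 °C well above the transition without extra salt. If we lose a quarter in the cold and recover nine tenths of the remainder, we have about 67 mg of product, which is just enough.

Spin cold for one minute at speed, with the suspension thoroughly dispersed on ice and the rotor prechilled. Expect roughly 75 mg of elastin-like protein in the supernatant, about 9 mg/ml, plus soluble contaminants. Loss of aggregated product is a risk, and that yield is only an estimate. Meeting the casting requirement is more likely than not, with little to spare.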